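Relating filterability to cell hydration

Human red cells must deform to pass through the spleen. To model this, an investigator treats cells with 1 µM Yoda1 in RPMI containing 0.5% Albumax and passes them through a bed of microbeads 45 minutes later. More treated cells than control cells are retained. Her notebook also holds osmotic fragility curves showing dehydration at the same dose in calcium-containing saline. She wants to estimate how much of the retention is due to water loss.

Retention can be attributed to water loss only if hydration is measured in the same medium at the same time. Although 1 µM Yoda1 dehydrates cells within 30 minutes in saline with 2 mM calcium, it takes roughly 6 hours to do so detectably in RPMI/Albumax. At 45 minutes, her cells probably had altered calcium and shape but nearly normal water content.

She should measure retention and fragility together at 0.5, 3, 6 and 24 hours, each against vehicle-treated cells from the same donor. A 30-minute saline treatment serves as the positive control. Sigmoid fits give the tonicity of half-maximal lysis, C50, and a treated value below vehicle indicates dehydration. Late shifts need confirmation from pellet water per unit dry mass, corrected for trapped medium.

The curves in medium will probably coincide for about 3 hours, and retention during that period points toward another cause. Retention that grows as C50 falls is consistent with a contribution from dehydration. Because the timing is not widely established and slight early losses could escape detection, her own paired measurements should decide the interpretation.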